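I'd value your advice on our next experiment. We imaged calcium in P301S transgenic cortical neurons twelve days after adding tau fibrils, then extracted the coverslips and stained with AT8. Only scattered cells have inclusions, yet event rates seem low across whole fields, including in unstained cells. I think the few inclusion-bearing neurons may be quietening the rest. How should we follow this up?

Data like yours can arise when seeding affects many neurons but extraction leaves only insoluble tau visible. Cells with diffuse or punctate AT8 signal then look negative, and any deficit of their own resembles an influence from next door. Support for this is slim, the functional link is correlational, and labs disagree, so check it directly.

Begin with seeded and unseeded P301S coverslips fixed in 4% paraformaldehyde without detergent. Permeabilise afterwards and label AT8 alongside a neuronal marker. Then repeat the imaging in P301S and wild-type cultures, each with and without seeds.

Should AT8 distinguish the pilot cultures, leave recorded coverslips unextracted. Using unseeded P301S somata and neurites as baseline, sort cells blind into inclusion-bearing, early-pathology and apparently unaffected groups. Should it be high regardless of seeding, use MC1, pFTAA or extraction, with no early group.

The key comparison is negative neighbours against unseeded P301S neurons. If they fire normally once early-pathology cells are separated out, your interpretation weakens. If they remain quiet, both network effects and undetected pathology are still possible.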